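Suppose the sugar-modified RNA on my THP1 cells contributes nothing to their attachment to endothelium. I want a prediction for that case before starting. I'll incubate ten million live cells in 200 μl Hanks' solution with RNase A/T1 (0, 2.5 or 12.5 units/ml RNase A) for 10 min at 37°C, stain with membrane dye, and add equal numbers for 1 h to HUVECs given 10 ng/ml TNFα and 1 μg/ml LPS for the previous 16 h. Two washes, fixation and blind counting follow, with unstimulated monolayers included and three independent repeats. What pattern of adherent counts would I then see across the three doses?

The obvious prediction is a flat dose response, since removing RNA that plays no part in attachment should leave attachment unchanged. Activated HUVECs will display VCAM-1, ICAM-1 and E-selectin, and the THP1 integrins and selectin ligands that bind them are not RNase substrates.

Cell injury could undo that, producing a dose-dependent fall that mimics a role for surface RNA. For that to happen, the enzymes would have to breach membranes or reach the cytosol in quantity. Neither RNase A nor T1 disrupts membranes at these doses, and ten minutes allows little uptake. Cytosolic ribonuclease inhibitor also binds stray RNase A very tightly. Adhesion over the following hour relies on proteins already present, and the brief incubation in dense suspension is shared by the zero-dose cells.

The flat prediction holds. I should see similar counts at 0, 2.5 and 12.5 units/ml, differing only by scatter among repeats, with all three well above the counts on unstimulated monolayers.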